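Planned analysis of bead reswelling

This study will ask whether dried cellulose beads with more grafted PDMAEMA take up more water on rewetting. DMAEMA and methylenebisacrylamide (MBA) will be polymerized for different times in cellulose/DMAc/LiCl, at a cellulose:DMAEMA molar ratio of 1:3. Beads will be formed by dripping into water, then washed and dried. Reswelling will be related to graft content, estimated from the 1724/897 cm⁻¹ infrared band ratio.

Most of the PDMAEMA signal in directly precipitated material of this composition comes from separate microgel particles. They persist through prolonged washing and multiply the ratio roughly ten to twenty times, so beads dripped from the raw mixture cannot answer our question.

Each mixture will first undergo fivefold dilution with DMAc/LiCl and centrifugation at 1,448 × g for 10 minutes. The supernatant will be passed through a 10–16 µm sinter, and the filtrate precipitated in water, washed and dried for spectroscopy. Cellulose solution blended with separately polymerized DMAEMA/MBA will be processed alongside as a carry-over control.

Reswelling will be measured on the same separated material, as water gained per gram of dry solid. If the diluted filtrate will not form beads, uniform pieces of precipitate will be used throughout.

Because fine gel or entangled chains could also produce the remaining band, the predictor will be described as retained PDMAEMA. Our primary analysis will regress reswelling on the separated ratio, with beads from the raw mixture reported only against total polymer content.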